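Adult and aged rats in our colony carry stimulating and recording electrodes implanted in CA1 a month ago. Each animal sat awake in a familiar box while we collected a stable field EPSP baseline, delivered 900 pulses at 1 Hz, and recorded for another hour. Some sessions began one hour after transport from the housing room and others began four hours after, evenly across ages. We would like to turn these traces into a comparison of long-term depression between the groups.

Start from how the signal arises. The initial field EPSP slope is roughly the synaptic strength multiplied by a factor set by electrode position and the number of fibers stimulated. If that factor stays constant, dividing the later slope by the baseline cancels it. Percentage depression is therefore 100 × (1 − mean slope 30–40 minutes after the train / mean baseline slope).

Acute slices would add another term, because their ability to express LTD builds for hours after dissection, more slowly in old tissue. There, even equally rested groups can differ temporarily, and one would induce at about 5–7 hours after confirming that both had plateaued.

These signals come from intact animals with month-old implants. Nothing was sliced, and leaving the housing room does not start a dissection clock, so that term does not enter.

Use all the sessions that meet your usual quality criteria. Check that behavioral state was comparable, calculate one value per rat, and compare ages with a Welch test and a confidence interval. No extra waiting period is needed.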